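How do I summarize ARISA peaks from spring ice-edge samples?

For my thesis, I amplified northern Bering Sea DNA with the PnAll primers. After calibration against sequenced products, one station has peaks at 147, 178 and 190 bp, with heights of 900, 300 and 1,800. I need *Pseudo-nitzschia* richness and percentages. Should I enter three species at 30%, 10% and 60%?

Enter two species. The 190 bp product is *Fragilariopsis oceanica*, a common Arctic diatom that these supposedly genus-specific primers also amplify. Including it adds a false species and dilutes the real ones.

Use only confirmed *Pseudo-nitzschia* in your denominator. That makes *P. obtusa* (147 bp) 900/1,200, or 75%, and *P. arctica* (178 bp) 25% of target signal. Report *F. oceanica* separately as 60% of total signal.

At other stations, leave unidentified sizes unassigned, since they may represent other genera. Recalculate with them included, and sequence any that affect your conclusions.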